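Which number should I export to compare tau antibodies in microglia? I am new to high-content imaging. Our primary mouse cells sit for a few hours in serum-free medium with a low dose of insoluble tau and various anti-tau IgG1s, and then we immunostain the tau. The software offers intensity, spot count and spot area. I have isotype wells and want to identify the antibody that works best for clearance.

Export above-background tau spot area per viable cell, but the direction you sort it matters most. Divide by the matched isotype value from the same preparation to get R, then favour the highest 1 − R across doses and three preparations.

Lower is likely to be better because microglia degrade tau while taking it up, and Fcγ receptor engagement promotes that degradation. A working IgG1 can roughly halve the stain. Prevent receptor binding and it can roughly double, apparently because complexes still enter but are cleared poorly. Sorting for brightness would reward that failure.

Make sure dim cells aren't due to masking or blocked uptake. Detect with a non-mouse antibody against a distant epitope, and look for a rebound using an effectorless variant or anti-CD16/CD32, added 1.5 hours ahead at up to about 3 µg/ml. Bafilomycin A1, titrated from an hour ahead with and without antibody, tests for lysosomal involvement.

This pattern is not widely established, and IgG2 in BV2 cells can go the other way, so use those controls to confirm your own system's direction.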